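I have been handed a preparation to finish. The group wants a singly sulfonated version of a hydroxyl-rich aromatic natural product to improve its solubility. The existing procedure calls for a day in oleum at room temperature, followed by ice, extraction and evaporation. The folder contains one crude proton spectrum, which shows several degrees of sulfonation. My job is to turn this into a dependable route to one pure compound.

I need to know how old that sample was, because an activated ring can lose sulfonic acid groups after leaving oleum. Emodin shows how far this can go. About three hours in acetonitrile/hexane at room temperature removes its di- and trisulfonated forms altogether, leaving a single monosulfonic acid. Arguments from crowding and activation would have led me to expect leftover disulfonic acid, so I will measure the endpoint before changing reagents or designing a separation.

I will make fresh crude, leave it acidic, avoid drying it hard, and take a timed spectrum with an internal standard. Then I will stir all of it in acetonitrile/hexane at room temperature, checking both layers and any solids at one and three hours. Dividing each integral by its proton count and normalizing to the total gives me mole fractions. The standard tells me whether product is really forming, and any growth of parent arene warns me of overshoot.

I will purify when the polysulfonated signals disappear. The precedent is only one substrate, so if mine levels off as a mixture, I will separate it.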